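Read a brain blot hastily and you'll overestimate secreted amyloid precursor protein. An antibody against its KPI domain also recognises the full-length form, which migrates almost alongside it. You need an antibody specific to the cleaved end to know which you have.

Or take a stock of bacteriophage, a virus of bacteria. One density band and uniform micrographs can conceal two phages that sequencing distinguishes. Why they persist together through plaque picking is unknown. In both cases, resemblance passes for purity.

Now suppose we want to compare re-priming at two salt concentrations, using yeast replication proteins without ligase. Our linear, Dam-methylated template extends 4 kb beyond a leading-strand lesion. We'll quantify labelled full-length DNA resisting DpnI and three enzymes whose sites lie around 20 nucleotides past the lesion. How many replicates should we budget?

Before counting tubes, notice that we're measuring a category defined by one behaviour. Whatever shares that behaviour joins the total, and repetition only makes the wrong total more precise.

Our full-length protein, our second phage, is the lagging-strand daughter. Some resist cutting that close to the lesion, and we don't know why. They inflate re-priming, and since their contribution can vary with reaction conditions, they could manufacture a salt effect.

So budget a pilot first. Spread the three sites from about 20 to 85 nucleotides, which genuine gaps can exceed. At each salt concentration, digest with one, two and three enzymes, and separate the survivors' strands in a denaturing second dimension. Cutting far downstream won't identify them, as both daughters are duplex there. Take the shortest window that clears Okazaki fragments under both conditions while retaining stalled and restart strands. Then set your replicate number from the scatter in that restart signal.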